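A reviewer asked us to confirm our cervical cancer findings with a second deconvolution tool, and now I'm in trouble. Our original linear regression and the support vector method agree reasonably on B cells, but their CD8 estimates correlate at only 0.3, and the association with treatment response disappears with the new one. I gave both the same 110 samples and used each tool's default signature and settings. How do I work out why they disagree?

The signatures are my first suspect, since you changed the reference along with the algorithm, and CD8 cells overlap with NK and CD4 cells far more than B cells do. Run both algorithms with both signatures. If the estimates follow the signature, compare its genes and cell definitions, and merge subsets into matching categories. If they follow the algorithm, look for a few genes highly expressed in the tumors dominating least squares, which can shift signal between CD4 and CD8. Without a sum constraint, a correlation of -0.3 or below between those two estimates is a rough warning sign. If you see it, remove each tumor's most expressed signature gene from all samples and the reference, refit, and repeat until it exceeds -0.3, checking that the subset markers survive.

Before those four runs, check the defaults. Both tools will generally want unlogged expression such as TPM, with most signature genes matched, and CIBERSORT's quantile normalization should be off for RNA-seq. Check the denominator too, because CD8 as a share of leukocytes can correlate poorly with CD8 as a share of all cells. Plot the estimates against each other, since a pile of zeros suggests a detection limit, and a few outliers could be carrying your association.

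To judge which is more believable, compare each, including any refit, with a CD8A and CD8B score, and ideally with CD8 staining on 20 to 30 cases, including discordant ones. Settle that before retesting response, then compare effect sizes per standard deviation with confidence intervals.

Show the reviewer both results, plus any refit and the genes removed. If markers or staining support the association, you have a good reply. If only a combined T and NK score does, claim cytotoxic infiltration, and if neither does, report it as method-dependent.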